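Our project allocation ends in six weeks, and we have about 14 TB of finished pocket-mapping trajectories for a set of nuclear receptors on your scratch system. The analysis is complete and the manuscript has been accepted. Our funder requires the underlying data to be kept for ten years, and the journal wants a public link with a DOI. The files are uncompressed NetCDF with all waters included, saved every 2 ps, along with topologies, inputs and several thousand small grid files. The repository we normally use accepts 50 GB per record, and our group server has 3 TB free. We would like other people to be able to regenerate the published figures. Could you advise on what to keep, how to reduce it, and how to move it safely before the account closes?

I'd make two archives: a public record under 50 GB that regenerates the figures, and a fuller copy on your group server. You are unlikely to need all 14 TB, but confirm that your funder accepts reduced trajectories plus the inputs to rerun them.

In the public record, put the inputs, probe parameters, topologies, starting and final structures, original grids, analysis scripts, software versions and the numbers behind each plot. Bundle the grids into one tar archive per receptor, and add a licence and a README linking each figure to its script.

Reduce the trajectories with cpptraj by imaging them and stripping water, keeping the probes and any ligands. That typically shrinks them five to tenfold. Keeping one frame per 100 ps gives another fiftyfold, and XTC format roughly threefold, leaving about 10 to 20 GB to deposit. For the server, 10 ps spacing would take about 100 to 200 GB. Save matching stripped topologies. If any figure depends on water, also keep solvated frames every 100 ps, about 280 GB before compression.

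Test one receptor this week, regenerating its figures from the reduced files alone. Thinned trajectories give noisier maps, so state that the published ones came from the full data. If the hotspots change, keep more frames and use one record per receptor. Then process the rest as batch jobs, checking frame counts. Check the scratch purge policy now, since files may expire before your account does.

Aim to transfer by week three, using Globus if available or rsync with the partial option, and verify SHA-256 checksums at the destination. A group server alone is not a ten-year archive, so put a second copy in institutional storage, which may even take the full set on tape, and confirm the repository's retention period.

Reserve the DOI now so it makes the proofs. Delete the originals only after a colleague has downloaded the deposit and rebuilt the figures on another machine.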